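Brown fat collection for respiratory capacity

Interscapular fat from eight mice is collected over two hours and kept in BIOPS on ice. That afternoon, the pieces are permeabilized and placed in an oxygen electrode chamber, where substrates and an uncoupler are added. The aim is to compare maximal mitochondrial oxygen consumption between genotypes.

1. Confirm the readout, because it determines storage. Intact explants destined for basal heat measurement should wait in DMEM at 37 °C, for up to six hours, since ice can halve brown fat's baseline while sparing stimulated output. This assay measures mitochondrial capacity in permeabilized tissue with supplied substrates, so that baseline is not involved.
2. Keep using ice-cold BIOPS, which is standard for this purpose.
3. Alternate genotypes so that storage times match.
4. Permeabilize, rinse away the storage buffer and titrate as usual. Compare oxygen flux per milligram to account for piece size.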